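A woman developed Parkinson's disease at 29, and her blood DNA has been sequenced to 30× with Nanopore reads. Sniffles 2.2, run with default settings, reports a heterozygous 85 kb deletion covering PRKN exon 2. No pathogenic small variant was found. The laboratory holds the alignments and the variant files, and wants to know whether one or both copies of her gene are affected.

Answering "one copy" would mistake an absent call for an intact allele.

Reads sample each chromosome copy about equally. If two copies give depth B, then n copies give D = nB/2, so n = 2D/B. Here, one, two, three and four copies give about 15×, 30×, 45× and 60×.

For deletions over 50 kb, Sniffles requires central depth divided by flanking depth to fall below about 0.66. Ideally, that ratio is 15/30 = 0.5. But should uneven coverage make it 19/27, or 0.70, a real deletion is discarded. Thus one deletion can pass while a larger one opposite it disappears.

The reads survive that decision, so plot 2D/B in bins across PRKN and a few megabases on each side. Raise the ceiling with `--long-del-coverage 1.5`, and require depth and junction support for anything new. Judge large gains from the plot, since tuning and realignment can leave them uncalled.

Copy number sums both chromosomes, so any second variant must also be phased, by reads or optical mapping. Until these checks are done, her genotype is undetermined.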